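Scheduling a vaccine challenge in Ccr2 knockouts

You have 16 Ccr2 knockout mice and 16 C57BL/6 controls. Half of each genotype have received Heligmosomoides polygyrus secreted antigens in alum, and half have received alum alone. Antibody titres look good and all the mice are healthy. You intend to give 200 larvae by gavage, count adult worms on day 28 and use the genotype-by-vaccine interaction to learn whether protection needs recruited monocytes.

Plan for the alum-only knockouts to be gone before day 28. Larvae break out of the gut wall around days 7–9, when unvaccinated CCR2-deficient mice can die with intestinal bleeding. Vaccinated knockouts can survive and clear their worms, leaving three groups for a test that needs four.

1. Challenge a few spare unvaccinated knockouts first. Evidence for these deaths is thin, and the risk may vary with colony, microbiota and dose. If you add clodronate, pilot vaccinated and uninfected depleted mice too, since over half of even vaccinated animals may die.
2. Agree humane endpoints. Check weight, pallor, posture and faecal blood closely on days 6–10, record every loss and examine the intestine for bleeding.
3. If pilot mice die or need culling, sample alum-only knockouts and matched comparators on days 5–6, adding animals as needed. This measures establishment and cell recruitment. It cannot measure expulsion, which comes later. A lower dose for every group might preserve the full design, but needs its own pilot.
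4. Make vaccinated knockouts versus vaccinated wild types the main day 28 comparison. Report the difference in burden with a confidence interval, and use alum-only wild types to confirm that the challenge took.
5. Calculate protection as 1 − (vaccinated mean / control mean), stating when the controls are wild type. Test the interaction only if all four groups remain largely intact.
6. Show survival beside the counts. Mark a lost group as unavailable, because zero would imply clearance. Counts from a few survivors may be biased.
7. Confirm that intestinal monocytes are reduced, and search the wall for live worms.

Near-zero burdens in both vaccinated groups mean that clearance does not need CCR2, although other macrophages may contribute. Deaths among the unvaccinated knockouts point to a separate role in surviving infection, whose mechanism is unknown.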